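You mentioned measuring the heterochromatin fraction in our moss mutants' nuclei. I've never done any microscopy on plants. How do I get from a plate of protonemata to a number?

The simplest route is to stain fixed filaments with DAPI and measure the share of each nucleus's signal that lies in bright patches. Protonemata are one cell thick, so you needn't section them.

Pick small tufts from 5 to 7 day old cultures, ideally grown on cellophane, with wild type alongside. Fix in 4% formaldehyde in PBS for 30 minutes, rinse, and stain for 15 minutes in 1 µg/mL DAPI with 0.1% Triton X-100. Wash, tease apart in antifade and add a #1.5 coverslip.

Take confocal stacks with a 63x oil objective at 0.3 µm steps, keeping settings constant and nothing saturated. Collect about 420 to 480 nm to exclude chlorophyll. Stick to one cell type and position, such as subapical chloronemal cells, because ploidy varies.

In Fiji, make sum projections, subtract background, outline each nucleus and select bright patches with one rule, starting at perhaps 1.5 times the nuclear median. Their summed intensity divided by the whole nucleus's is your fraction. Score 30 to 50 nuclei blind from each of three cultures per genotype, and compare culture means.

Try wild type first, because Physcomitrium lacks the prominent chromocenters of Arabidopsis. If patches are indistinct, report the coefficient of variation of nuclear intensity instead, or immunostain isolated nuclei for H3K9me2.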